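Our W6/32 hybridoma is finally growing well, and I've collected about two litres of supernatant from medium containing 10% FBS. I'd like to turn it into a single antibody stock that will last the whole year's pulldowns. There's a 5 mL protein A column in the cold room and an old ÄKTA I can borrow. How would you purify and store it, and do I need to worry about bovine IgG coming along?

I'd purify it all on your protein A column, since W6/32 is a mouse IgG2a and binds well. Expect roughly 20 to 100 mg. Some bovine IgG will come along, but it rarely matters for pulldowns beyond inflating your concentration reading.

1. Clean the ÄKTA lines with 0.5 M NaOH, column disconnected, then rinse and equilibrate with PBS.
2. Spin the supernatant, adjust to pH 8 with Tris and filter at 0.22 µm.
3. Load cold at 2 to 3 mL/min overnight, making sure the inlet can't run dry. Keep the flow-through until you know your yield.
4. Wash with 10 to 20 column volumes of PBS.
5. Elute with 0.1 M glycine, pH 3, collecting 2 mL fractions into 200 µL of 1 M Tris, pH 8.5.
6. Pool and dialyse thoroughly into PBS, since Tris and glycine interfere with coupling chemistry.
7. Adjust to 2 to 5 mg/mL (1 mg/mL gives an A280 of about 1.4), sterile filter and store single-use aliquots at −80 °C.

Check a reducing gel for 50 and 25 kDa bands, and try a small pulldown from a thawed aliquot. At 1 to 2 mg per pulldown you may need another harvest, so consider growing that in low-IgG serum or serum-free medium, then pooling before you aliquot.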